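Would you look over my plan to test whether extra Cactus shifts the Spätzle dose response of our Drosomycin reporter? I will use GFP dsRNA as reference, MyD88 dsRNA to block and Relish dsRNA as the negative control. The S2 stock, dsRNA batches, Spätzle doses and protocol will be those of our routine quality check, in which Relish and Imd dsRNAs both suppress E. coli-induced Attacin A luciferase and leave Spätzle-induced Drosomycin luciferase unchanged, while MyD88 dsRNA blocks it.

Your controls are suitable as they stand. Relish is a poor negative control in cells where silencing it lowers the Spätzle response even though silencing Imd does not, which is true of at least one S2 stock. The outcome depends on the lab, so each group has to look at its own cells.

Your quality check already does that. Suppression of Attacin A shows that the Relish dsRNA works, the MyD88 control shows that induction needs the Toll adaptor, and the unchanged Drosomycin signal shows that Relish knockdown spares it. You are keeping the same cells, reagents and conditions, so that answer applies here.

Run the Spätzle series in triplicate with either the Cactus plasmid or empty vector, keeping total DNA constant and including wells without Spätzle. Put your three dsRNA controls on each plate in the empty-vector background. Divide reporter by normaliser, and compare the two dose curves across independent transfections. Go ahead with Relish as your negative control.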